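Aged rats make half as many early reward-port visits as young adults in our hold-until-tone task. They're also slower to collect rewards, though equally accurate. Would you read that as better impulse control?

Not yet. With slower collection, I'd favor slowing or weaker motivation, and equal accuracy excludes neither. Three checks would help:

1. Count every hold release before the tone, scoring quick returns and reward-port visits separately, per trial. If releases go unpenalized, returns can far outnumber visits. Aged rats may let go just as often but resume the hold, or never reach the reward port in time to be scored early.

2. Compare release-to-port travel times, and see whether the age difference survives among rats of similar speed.

3. Check omissions and late-session decline, then prefeed the young rats. If that reproduces the aged pattern, motivation could explain it.

If aged rats still break fewer holds, especially long ones, at comparable speed and motivation, better impulse control is reasonable. Until then, report it as fewer early port visits.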